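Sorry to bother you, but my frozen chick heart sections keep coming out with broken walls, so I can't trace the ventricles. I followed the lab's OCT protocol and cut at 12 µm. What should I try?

My best bet is that the walls are tearing because the chambers are empty. OCT around the outside doesn't reliably get inside, leaving thin walls unsupported against the blade.

First look at the cut face of the block. Hollow chambers point to step 1, an intact, filled face to steps 2 and 3, and walls that are already broken to step 4.

1. Support the chambers. Rinse fresh hearts, blot away the saline, and gently introduce OCT through a fine, soft tip, just enough to outline the cavities. Start with half a stroke volume per ventricle, since a full one can split the right wall during freezing. Stroke volume in mL is about 0.175 × M^1.05, where M is heart mass in grams. This fill may not suit hearts under a gram, so try a spare first. For existing blocks, work a little OCT into the exposed cavities, let it freeze and trim again.
2. Adjust the cutting. Let the block sit in the cryostat for 30 minutes at about -20 °C. If sections shatter, warm it by 2 or 3 degrees, and if they bunch up, cool it. Use a fresh blade, check the anti-roll plate and cut slowly. Your 12 µm is reasonable, but 16 to 20 µm holds together better and is fine for tracing.
3. Check the pickup. If walls only break on the slide or during staining, use charged slides, air dry for 30 to 60 minutes and wash gently.
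4. Review dissection and freezing. Local tears suggest forceps damage or overfilling, so hold hearts by the great vessels, and fill less if OCT has escaped through the right wall. Many tiny holes suggest slow freezing, while long cracks often follow direct immersion in liquid nitrogen. For both, freeze in isopentane chilled with dry ice and remove the block once solid.

If the hearts are embryonic or still too fragile, and your stains allow it, fix in 4% paraformaldehyde for a few hours to overnight, depending on size, then sink them in 15% and 30% sucrose before embedding. Treat all compared hearts alike, because fixation changes dimensions.

Photograph the block face with a scale as you go. You can often trace the ventricles from that even when the section tears.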